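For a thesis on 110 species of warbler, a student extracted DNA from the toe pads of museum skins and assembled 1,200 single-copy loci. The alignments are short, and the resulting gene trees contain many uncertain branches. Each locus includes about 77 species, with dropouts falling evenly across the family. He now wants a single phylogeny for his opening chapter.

**1. When does hybrid weighted ASTRAL stop being the default?**

Its edge over unweighted ASTRAL-III can reverse once scattered dropouts reach roughly 80%. Such data need Asteroid and unweighted ASTER beside ASTRAL-III, which may also fail on the very sparsest sets. Clade-limited loci point to support-weighted ASTRID instead.

**2. Do the warblers fit either exception?**

They do not. Only 30% of species are absent per locus, and no lineage is singled out.

**3. How should he proceed?**

He should use hybrid weighted ASTRAL, retaining weak branches and rescaling each aBayes support s to (3s − 1)/2.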